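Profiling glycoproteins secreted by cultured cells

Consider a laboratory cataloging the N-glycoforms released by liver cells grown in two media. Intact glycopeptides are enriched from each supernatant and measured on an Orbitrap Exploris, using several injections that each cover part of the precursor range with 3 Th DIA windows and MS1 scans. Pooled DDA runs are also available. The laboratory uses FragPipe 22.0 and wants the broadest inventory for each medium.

Most analysts would first build a library with the default glyco-N-DIA workflow, then add DDA runs to deepen it. However, this version exports a glycan only if it has a UniMod identifier. Losses can approach half of the identifications, and changing the instrument, run count or glycan list leaves the rule intact.

The better route to an inventory is to search the DIA scans themselves in Byonic, which calculates precursor mass and charge from MS1. Permit two precursors per scan, set 10 ppm precursor and 20 ppm fragment tolerances, and filter each run to a 1% false discovery rate. Expect about a quarter of that yield from DIA-Umpire, and hardly any from MSFragger reading DIA as DDA.

Before quantifying with a library, divide its unique peptide-glycan pairs by those accepted in the DDA search, and disclose any shortfall. The rough sizes above rest on limited plasma evidence, so measure them for cultured cells. Check Y ions and monoisotopic assignments for important glycoforms, because peptide-level confidence does not establish the glycan.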